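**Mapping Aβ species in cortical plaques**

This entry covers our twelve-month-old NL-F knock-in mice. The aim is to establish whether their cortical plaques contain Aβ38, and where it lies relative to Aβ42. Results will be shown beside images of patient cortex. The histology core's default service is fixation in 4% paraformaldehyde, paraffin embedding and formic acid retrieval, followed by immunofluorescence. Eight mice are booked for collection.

The default service pairs paraformaldehyde (PFA) with formic acid. Human plaques tolerate this, but in NL-F mice it can leave Aβ38 undetectable.

1. Perfuse with saline, then immediately immerse the brain in Bouin's fluid for one day, because it keeps plaques solid and Aβ38 visible. Mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Dry picric acid is explosive.
2. Fix one hemisphere from a few mice in PFA. The supporting evidence is only qualitative, so we need our own check.
3. Dehydrate, clear, embed and cut all blocks at about 6 µm, so that only fixation differs.
4. Give dewaxed slides four minutes in 98% formic acid, because citrate heating may expose Aβ42 poorly.
5. Stain for N-terminal Aβ and co-label Aβ38 with Aβ42, which alone would conceal the problem.
6. Confirm cores with thioflavin S on neighbouring sections, omitting formic acid so that it cannot alter them.
7. Compare hemispheres at matched exposures. Anything that varies with fixative cannot be reported as a difference between mice and patients.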